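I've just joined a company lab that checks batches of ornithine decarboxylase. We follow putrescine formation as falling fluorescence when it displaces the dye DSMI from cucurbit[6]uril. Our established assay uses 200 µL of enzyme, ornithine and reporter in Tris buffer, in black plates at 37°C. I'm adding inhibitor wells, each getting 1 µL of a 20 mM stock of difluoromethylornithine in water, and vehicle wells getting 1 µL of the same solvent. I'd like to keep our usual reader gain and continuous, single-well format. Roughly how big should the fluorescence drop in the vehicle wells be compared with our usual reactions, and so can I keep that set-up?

The established assay works because putrescine binds cucurbit[6]uril much more tightly than ornithine does, so product formation releases DSMI and lowers its fluorescence. The size of the drop depends on enzyme activity, substrate, the concentrations of host and dye, and competition from buffer cations. The vehicle wells will behave normally if the addition leaves these essentially unchanged.

The solvent is water, and 1 µL added to 200 µL dilutes everything by about 0.5%. That is comparable to ordinary pipetting error and too small to shift the binding equilibrium or the enzyme rate appreciably. Water brings no competing guest, salt or organic cosolvent, and so little of it cannot meaningfully change the pH of the Tris or the temperature of the well. Starting fluorescence and final fluorescence should therefore both stay where they usually are.

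The inhibitor wells receive about 100 µM difluoromethylornithine. Even if the stock is a hydrochloride, the added acid and salt are slight against a normal Tris concentration. The compound could in principle compete for the host, but it retains the carboxylate that makes ornithine a poor guest, so substantial displacement is unlikely. It is absent from the vehicle wells in any case, and it offers no evident way to push fluorescence above the range already accommodated by the gain.

Inhibition is irreversible and develops over time, so treated wells should give traces that flatten and stay nearer the starting signal. Continuous reading suits that behaviour, and nothing in the addition calls for separating the reaction from its detection.

The vehicle wells should show essentially the same fluorescence drop as the usual reactions, about 100% of normal and within ordinary well-to-well scatter. This forecast is very secure. Keep the usual reader gain and the continuous, single-well format.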